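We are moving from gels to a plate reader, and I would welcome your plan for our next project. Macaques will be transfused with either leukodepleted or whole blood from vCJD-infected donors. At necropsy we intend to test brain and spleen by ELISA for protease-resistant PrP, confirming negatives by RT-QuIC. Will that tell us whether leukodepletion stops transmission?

Testing brain and spleen biochemically is standard, but it misses transfusion cases, and changing instruments does not solve that. Over half of sick recipients of vCJD blood are blot-negative overall, your ELISA seeks the same protein, and RT-QuIC misses infectious macaque tissue. Very limited evidence also suggests that leukodepleted blood produces spinal disease in place of classical vCJD.

Add age-matched animals transfused with uninfected macaque blood, and track hand clumsiness and limb and tail weakness throughout. Preserve fixed and frozen brain, brainstem, spleen and each cord level with dorsal roots, including from animals that remain healthy.

Do PrP immunohistochemistry, but expect most macaques with spinal disease to stain negative. Blinded histology is therefore essential. Have the pathologist grade brain and cord vacuolation and search for bilateral necrosis-like lesions in the lower cervical cord and brainstem.

Keep unexplained signs or lesions as suspected cases, exclude other diagnoses, and bioassay some with equally broad scoring. Compare your arms with and without spinal-only, symptom-free and suspected cases before crediting leukodepletion with protection.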